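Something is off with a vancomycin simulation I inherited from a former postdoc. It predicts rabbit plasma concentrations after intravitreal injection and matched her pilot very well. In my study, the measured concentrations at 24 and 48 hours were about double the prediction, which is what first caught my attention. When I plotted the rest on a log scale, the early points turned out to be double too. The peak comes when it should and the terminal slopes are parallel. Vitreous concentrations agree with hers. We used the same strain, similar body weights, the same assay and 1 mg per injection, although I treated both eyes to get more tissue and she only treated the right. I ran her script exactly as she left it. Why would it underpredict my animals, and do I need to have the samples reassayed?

The script is almost certainly simulating one injected eye. Her rabbits received 1 mg in total, whereas yours received 2 mg, and both eyes drain into the same circulation. You don't need to reassay on this evidence.

With linear kinetics, twice the dose doubles every plasma concentration while leaving the peak time and terminal slope unchanged, just as you found. The vitreous results agree with hers because each eye still received 1 mg.

To confirm it, divide your measured plasma concentrations by two and overlay them on the existing prediction. They should fall within ordinary scatter between animals. Then find where the dose enters the script and add a setting for the number of eyes treated, using it to multiply the flow of drug from eye to plasma. Simply changing the dose to 2 mg would correct the plasma curve but wrongly double the predicted vitreous concentration. Leave clearance and volume as they are, since refitting them would hide the dosing mismatch in the parameters.

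The revised script should reproduce her pilot with one eye and your study with two. If a meaningful offset remains, compare the dosing records and plasma dilution factors before using any more sample.

Also use 2 mg per animal for any clearance, bioavailability or dose-normalised exposure calculations from your study, because anything already calculated with 1 mg will be off by a factor of two.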